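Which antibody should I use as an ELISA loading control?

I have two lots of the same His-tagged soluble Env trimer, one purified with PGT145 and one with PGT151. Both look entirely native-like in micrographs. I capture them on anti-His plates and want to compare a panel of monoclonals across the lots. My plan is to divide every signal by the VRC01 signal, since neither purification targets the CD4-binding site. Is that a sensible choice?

Dividing by a distant antibody's signal is common, but it assumes that purification left that epitope constant. Antibody columns pick out whole trimers, whose glycans can differ at many sites despite identical-looking micrographs. PGT145-selected material can bind less VRC01 and PGT121 than PGT151-selected material. Your correction would then inflate the other readings for that lot and could hide a real PGT121 decrease.

Measure protein concentration independently, apply equal amounts, and verify comparable capture, for example by measuring what remains unbound. Titrate antibodies against all the major epitope clusters, and report plateaus and midpoints without VRC01 scaling.

To separate column effects from culture effects, purify one supernatant in parallel on PGT145, PGT151 and the less selective 2G12, with matching size exclusion. Confirm plateau differences by Fab titration on a biosensor, where capture is measured directly, and compare them with site-specific glycan data. Then use one preparation that displays the sites your panel needs. The direction of these shifts is not established across genotypes, so check it for yours.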